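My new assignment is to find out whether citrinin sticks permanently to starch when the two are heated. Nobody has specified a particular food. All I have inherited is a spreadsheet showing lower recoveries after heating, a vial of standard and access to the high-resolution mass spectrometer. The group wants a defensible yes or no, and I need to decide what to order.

What would make a "no" believable? Methyl glucoside would save me a digestion, but it can eat up citrinin and leave next to nothing I could identify. An empty chromatogram would tell me nothing about starch, and disappearance alone would not prove attachment. So I am ordering soluble starch and heat-stable α-amylase.

I will dry triplicates containing 200 µg citrinin and 100 mg moistened starch, then give them an hour uncapped at 140 °C. Each gets 2 mL water and 100 µL enzyme for 30 minutes at 95 °C, followed by acetonitrile precipitation. Both ingredients also go through alone.

I could still miss everything by extracting the ester mass, which barely registers. I need the products that have shed CO₂ along with water, at 369.1544, 531.2072 and possibly 693.2600 in positive mode. I will require agreement within 5 ppm, elution ahead of citrinin, more than double the starch blank, and nothing in the citrinin control. The precedent is slim, so I also want the 207.102 fragment before I believe a peak.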